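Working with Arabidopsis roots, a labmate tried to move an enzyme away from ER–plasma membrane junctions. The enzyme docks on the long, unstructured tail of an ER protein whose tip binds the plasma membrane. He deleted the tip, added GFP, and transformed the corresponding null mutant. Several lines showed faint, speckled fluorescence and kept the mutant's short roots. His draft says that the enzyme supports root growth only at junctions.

Faint speckles and failed rescue can arise together when a disordered tail loses an anchor and the protein becomes unusable. Tagged yeast Ist2 appears to aggregate this way, and reanchoring rescues it. His roots therefore do not establish where the enzyme must act. Reports from other labs are mixed, and plant tethers may differ, so he should image full-length, truncated and reanchored versions with an ER marker. For relocation, he should pilot the docking region alone, with a spacer, on a well-behaved ER protein. That design is untested, so targeting and enzyme recruitment need confirming before he measures roots.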